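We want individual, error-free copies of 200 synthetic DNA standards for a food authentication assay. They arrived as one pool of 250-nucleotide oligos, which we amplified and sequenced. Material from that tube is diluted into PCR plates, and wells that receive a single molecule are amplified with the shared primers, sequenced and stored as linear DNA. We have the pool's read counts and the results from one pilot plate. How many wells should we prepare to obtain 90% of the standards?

Begin with the population from which each well draws. When inserts are ligated, transformed and plated, their proportions can change sharply, and a forecast needs counts from the resulting colonies. Here molecules pass straight from the sequenced tube into wells. Dilution samples them in proportion to their abundance, so the existing counts are the appropriate input.

Let p be a standard's share of those reads. From the pilot plate, let u be the fraction of all wells giving one pure, readable product, which accounts for empty and mixed wells. Let q be the fraction of those products that are error-free.

A well delivers a given standard when it is usable, contains that standard and has no error. The probability of this is u·p·q, so the well fails to deliver it with probability 1 − u·p·q. Because wells are independent, all N fail with probability (1 − u·p·q)^N. The chance of at least one success is therefore 1 − (1 − u·p·q)^N.

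Average this over the 200 standards and take the smallest N giving 0.90. That is an expected value, so prepare a few spare plates.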